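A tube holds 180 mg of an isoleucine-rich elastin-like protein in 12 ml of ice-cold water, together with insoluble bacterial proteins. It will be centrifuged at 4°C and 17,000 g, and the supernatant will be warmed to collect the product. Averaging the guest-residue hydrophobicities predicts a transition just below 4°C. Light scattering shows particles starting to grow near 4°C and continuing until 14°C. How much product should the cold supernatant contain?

Most people would compare the predicted transition with the rotor temperature and answer that none remains. That treats a gradual change as a switch. Instead, follow where the mass goes.

At the onset of aggregation, only a fraction a of the protein is in aggregates. A spin of duration t sediments a share s(t) of them, while dissolved chains stay behind. Approximately, then:

Loss L(t) = a × s(t), and supernatant mass = input × (1 − L(t)).

Because a is well below one, most product can survive. Because s increases with time, and rotor warming may raise a, longer spins lose more. Provisionally set L near a fifth for 2 minutes and a third for 30 minutes, giving roughly 145 mg and 120 mg.

Those fractions have support from only one construct. Measure yours by spinning aliquots for 2–30 minutes and dividing pellet product by total product, using gel band intensities corrected for volume and dilution. Choose the smallest t that clears contaminants.

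Reduce t before trying to reduce a with urea, because 4 M can also abolish the aggregation needed at the warm step.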